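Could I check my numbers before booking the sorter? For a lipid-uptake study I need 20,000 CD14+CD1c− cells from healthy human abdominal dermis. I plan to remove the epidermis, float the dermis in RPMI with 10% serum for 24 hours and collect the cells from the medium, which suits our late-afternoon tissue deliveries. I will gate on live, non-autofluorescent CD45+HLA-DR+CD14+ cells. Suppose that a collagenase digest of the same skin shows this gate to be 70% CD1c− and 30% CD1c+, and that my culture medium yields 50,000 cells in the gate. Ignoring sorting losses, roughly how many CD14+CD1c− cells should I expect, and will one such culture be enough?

Multiplying 50,000 by 0.70 gives 35,000, comfortably above the target, but I can only use that fraction if the digest and the medium sample the same population. They share a donor and a gate. The digest releases cells whether or not they can move, whereas the medium contains only those that leave the tissue within 24 hours. I need to know whether that selection follows CD1c.

I think it does. Within the non-autofluorescent CD14+ gate, the CD1c− cells are largely monocyte-derived macrophages, while the CD1c+ cells are more like dendritic cells. The latter are equipped to emigrate from explants, and I would expect the macrophages mostly to stay behind, though results on this differ between laboratories. A day in serum may also shift surface phenotype, further weakening the link to the digest. The total of 50,000 offers no reassurance, because a gate without CD1c looks equally healthy whichever subset fills it.

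Could the shortfall be tolerable? I need 40% of the collected gate to be CD1c−. Starting from 70:30, that fails once CD1c+ cells are recovered more than about three and a half times as efficiently. A twentyfold advantage, which seems plausible between migratory and resident cells, would leave about 10% CD1c−, or 5,000 cells. That figure is illustrative, but adherence of macrophages to the dish would push the yield in the same direction.

I also wonder whether the digest is the misleading sample. Enzymes can trim surface markers, but a clear CD1c+ population survives here, so wholesale loss is unlikely. The autofluorescence exclusion applies to both preparations, and removing the epidermis limits Langerhans cell contamination. Neither restores the 70% assumption.

I would expect only a few thousand CD14+CD1c− cells, rather than 35,000. I am fairly confident that one culture will fall short, though much less sure of the exact number. Book the sorter for collagenase-digested dermis instead, sizing the tissue from your digest's yield per gram to provide comfortably more than 20,000 target cells.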